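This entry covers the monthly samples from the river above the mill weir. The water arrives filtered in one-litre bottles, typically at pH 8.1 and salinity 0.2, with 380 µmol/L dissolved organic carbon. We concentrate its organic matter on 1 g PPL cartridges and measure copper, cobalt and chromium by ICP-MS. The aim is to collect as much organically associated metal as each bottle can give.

At pH 8.1, most ligands in this fresh water are charged, so direct loading sends them and their metals to waste.

1. Adjust to a measured pH of 2 with trace-metal-grade HCl before loading. Protonation improves carbon retention about fourfold, outweighing the dissociation of complexes.
2. Run unacidified replicates alongside at first, because gains may vary between rivers. Expect acid to give roughly double the copper, quadruple the cobalt and tens of times the chromium.
3. Reconsider for estuarine samples, because copper and nickel stop benefiting by mid-range salinity.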